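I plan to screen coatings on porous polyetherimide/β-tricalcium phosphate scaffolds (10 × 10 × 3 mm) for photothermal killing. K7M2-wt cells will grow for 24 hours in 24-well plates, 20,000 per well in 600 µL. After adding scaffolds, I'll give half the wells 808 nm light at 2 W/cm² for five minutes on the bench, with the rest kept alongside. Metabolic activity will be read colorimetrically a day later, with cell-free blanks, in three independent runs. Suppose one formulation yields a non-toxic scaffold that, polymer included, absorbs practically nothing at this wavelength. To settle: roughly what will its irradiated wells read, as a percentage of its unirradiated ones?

The irradiated wells should read about 100% of the unirradiated ones, within ordinary well-to-well scatter.

Light has to be absorbed to do damage, and with this scaffold absorbing practically nothing, that leaves the medium, plastic and cells. Since 2 W/cm² is a substantial irradiance, it is worth estimating whether the medium could get hot by itself. Water absorbs roughly 2% per centimetre at 808 nm, and 600 µL in this well is about 3 mm deep, so it takes up around 0.6% of the beam. Even with the whole 1.9 cm² well illuminated, that is roughly 7 J in five minutes, enough to warm it by about 3 °C with no heat loss at all. Plates on the bench will be cooling below 37 °C anyway, so they will stay well short of the mid-40s needed for killing in minutes.

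Phenol red, polystyrene and the cells absorb very little here, and 808 nm photons are too low in energy to damage DNA directly. Both groups share the scaffold and the bench time, so those effects cancel in the ratio.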